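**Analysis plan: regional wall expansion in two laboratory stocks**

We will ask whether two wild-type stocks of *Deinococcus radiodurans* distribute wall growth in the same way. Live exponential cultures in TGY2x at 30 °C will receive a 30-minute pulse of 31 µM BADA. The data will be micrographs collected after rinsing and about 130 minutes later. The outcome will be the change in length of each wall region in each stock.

**Staining.** Nile Red, at 15 µM, will be present for the second half of the pulse. BADA can fail to mark septal wall that subsequently expands, so a green-only analysis could omit a growing region.

**Measurement.** Each time point will use a fresh aliquot, as two-color time-lapse illumination can arrest cells. Channels will be reviewed individually. Eligible pairs will be newly separated and elliptical, without a junction notch or new septa. Baseline pairs must also have wholly green perimeters and red-only septa. From ellipses fitted to membranes, we will calculate final minus initial mean length for green and red-only wall, omitting septa formed during the chase.

**Confidence in the approach.** Success is not guaranteed for every part. Nile Red does reveal septa that BADA misses, although its images are noisier. The chase and fitting procedure is workable but has no demonstrated advantage over other methods, and cannot tell whether septal wall lengthened before or after joining the exterior. We will therefore counterstain every sample and report red-only gains as expansion of wall of septal origin.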